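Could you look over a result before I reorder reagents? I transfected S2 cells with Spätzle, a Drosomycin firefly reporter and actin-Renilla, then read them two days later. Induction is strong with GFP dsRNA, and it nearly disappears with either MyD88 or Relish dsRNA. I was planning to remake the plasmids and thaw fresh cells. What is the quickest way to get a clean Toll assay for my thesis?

Your only Imd-side knockdown is Relish, and it cannot tell you whether this assay is clean. In S2 cells, Spätzle needs both Relish and Dorsal to induce the Drosomycin reporter, even though upstream Imd components are dispensable. Keep your reagents until you have tried the following.

Repeat the transfection with separate dsRNAs against MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 and Kenny. Include GFP dsRNA with and without Spätzle. At about 48 hours, divide firefly by Renilla and express each ratio as a percentage of the induced GFP ratio. The uninduced wells show what complete loss looks like.

Expect MyD88, Dorsal and Relish knockdowns to remove most induction, and the others to leave most of it. Not every lab sees this pattern, so let that plate establish it for your cells.

Alongside it, confirm that the Imd-side dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli. If the upstream ones work there and spare Spätzle induction, proceed with Imd or Kenny as your negative control. If they reduce both responses, start looking for unintended Imd stimulation.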